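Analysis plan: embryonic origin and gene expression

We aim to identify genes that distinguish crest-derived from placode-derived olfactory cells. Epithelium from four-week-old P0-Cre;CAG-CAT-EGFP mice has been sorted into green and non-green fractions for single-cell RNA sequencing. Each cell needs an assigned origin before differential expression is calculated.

Non-green cells will initially remain unassigned. This reporter can miss receptor neurons while labelling their neighbours, even with Wnt1-Cre substituted, so neuronal genes could masquerade as a placodal signature. We will add P0-Cre;ROSA26-lacZ, which labels some of those neurons, and compare antibody-stained sections, since findings elsewhere are inconsistent. A cell type's negatives will enter the analysis only after controls show that the sorting reporter recombines at P0-Cre's stage and is expressed throughout that type at four weeks. Otherwise, we will sort again using a validated reporter.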